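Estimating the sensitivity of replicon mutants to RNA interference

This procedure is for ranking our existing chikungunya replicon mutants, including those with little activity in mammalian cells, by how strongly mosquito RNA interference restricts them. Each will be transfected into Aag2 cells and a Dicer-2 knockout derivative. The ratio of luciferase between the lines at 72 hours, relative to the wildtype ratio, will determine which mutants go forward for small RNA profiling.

Sequence across each mutation in both lines before calculating any ratio. In the case of one chikungunya double-alanine replicon, wildtype emerges in mosquito cells whether or not RNA interference works, so a ratio could end up comparing wildtype with itself.

1. Bank RNA with reporter readings at 24, 48 and 72 hours, because replacement can be nearly complete by the endpoint.
2. Perform RT-PCR and Sanger sequencing on 48 to 72 hour RNA wherever there is signal, looking for mixed peaks. Luciferase and polymerase-dead wells cannot expose a changed genome. Include input transcript as the reference and a reverse-transcriptase-free reaction to detect DNA.
3. Withhold the ratio if either line contains wildtype, since the signal cannot be credited to the mutant. Try a freshly verified clone and sequence again, as reversion remains possible.
4. For mutant-only traces, exclude residual input by confirming RNA well above polymerase-dead levels with quantitative RT-PCR. Then check the remaining coding region for compensatory changes.
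5. Send for small RNA profiling only those mutants that replicate with their intended sequence.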